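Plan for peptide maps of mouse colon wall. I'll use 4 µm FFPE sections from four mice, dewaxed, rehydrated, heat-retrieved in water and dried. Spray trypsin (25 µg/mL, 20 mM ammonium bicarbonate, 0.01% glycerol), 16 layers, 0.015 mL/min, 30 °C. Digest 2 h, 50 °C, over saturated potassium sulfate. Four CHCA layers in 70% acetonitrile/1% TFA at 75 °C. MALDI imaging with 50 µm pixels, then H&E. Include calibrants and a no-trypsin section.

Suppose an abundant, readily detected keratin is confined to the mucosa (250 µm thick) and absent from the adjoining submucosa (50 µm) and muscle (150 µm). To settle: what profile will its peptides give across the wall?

The obvious expectation is a strong band about five pixels wide over the mucosa, dropping across the single submucosal pixel to background over the three muscle pixels.

Moisture could undo this if peptides moved 100 µm or more, which would need a continuous liquid film or condensed droplets. At 15 µL/min in 16 layers, the trypsin goes on in thin deposits that dry between passes. Saturated potassium sulfate holds humidity at roughly 96%, so an evenly warmed slide stays hydrated without condensation. The hot, mostly organic matrix spray also dries quickly. Movement should be a few tens of micrometres at most, as a rough estimate, which is less than a pixel and small beside the mucosa.

The expected profile holds. Keratin peptides will be high across the mucosa, fall within about one pixel and sit at background in muscle. The submucosal pixel may be intermediate where it straddles the boundary. The band should match the mucosa on H&E and be absent without trypsin.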